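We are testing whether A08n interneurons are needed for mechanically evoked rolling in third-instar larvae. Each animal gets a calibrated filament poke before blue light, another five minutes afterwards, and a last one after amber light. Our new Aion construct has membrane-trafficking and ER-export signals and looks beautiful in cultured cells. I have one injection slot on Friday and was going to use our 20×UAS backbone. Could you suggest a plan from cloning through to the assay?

Use Friday's slot for 5×UAS pUAST-attB at attP2. Your trafficking signals lower the expression required, and 20×UAS risks impairing rolling before illumination, which would undermine your first poke as a reference. Leave out Syn21 as a precaution, and skip Kv2.1 targeting, whose mammalian benefit may not transfer.

Before using blue light, compare dark-reared, retinal-fed larvae with parental and no-retinal controls. Do this even if silencing later looks excellent, since impaired animals can still respond to light. If rolling is abnormal, exclude light leaks and reduce expression. Go stronger only if the baseline is normal and inhibition is inadequate. The evidence is narrow, so 5×UAS is a starting point for your driver.

Activate with 460 nm at 0.08 mW/cm² for 30 seconds, and reset with 595 nm at 7 mW/cm². Channel closure has a time constant near 15 minutes, but check five-minute suppression and immediate reversal in separate larvae.

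Accept the line if rolling begins at control levels, stays clearly reduced through your interval, and recovers on reset. Some rolling will remain.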